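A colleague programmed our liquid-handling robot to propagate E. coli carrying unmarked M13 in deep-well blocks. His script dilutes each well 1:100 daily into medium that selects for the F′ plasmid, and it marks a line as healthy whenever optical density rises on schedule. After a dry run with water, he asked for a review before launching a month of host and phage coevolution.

The script could approve every well while most lose their phage. Infected cells produce some phage-free daughters even under plasmid selection, and rapid growth can continue once M13 is gone. He should add a reservoir of uninfected ancestor, grown daily from frozen stock, and dispense enough to make up about 1% of each inoculum, including controls. These susceptible cells can keep the infection going. The robot should also pause every fifth cycle and after the last, so that he can test each well's filtrate on an ancestral lawn.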